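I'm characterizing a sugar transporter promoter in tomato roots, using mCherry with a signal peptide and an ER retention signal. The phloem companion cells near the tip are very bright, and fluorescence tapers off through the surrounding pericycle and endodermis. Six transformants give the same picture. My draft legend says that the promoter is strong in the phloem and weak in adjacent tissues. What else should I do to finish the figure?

Test that "weak" claim first. Such constructs can also produce free mCherry, which crosses plasmodesmata and could create the same taper in all six transformants. Take magnified, thin confocal sections through pericycle and endodermal nuclei, exposing for those cells. A network and a ring around a dark nucleus support expression, unless the protein was inherited through division. Filled nuclei and cytoplasm beside ER-labeled phloem mean you should write "probably receiving mobile protein," although weak expression remains possible. The evidence comes from Arabidopsis, so confirm your tomato boundary by RNA in situ hybridization.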